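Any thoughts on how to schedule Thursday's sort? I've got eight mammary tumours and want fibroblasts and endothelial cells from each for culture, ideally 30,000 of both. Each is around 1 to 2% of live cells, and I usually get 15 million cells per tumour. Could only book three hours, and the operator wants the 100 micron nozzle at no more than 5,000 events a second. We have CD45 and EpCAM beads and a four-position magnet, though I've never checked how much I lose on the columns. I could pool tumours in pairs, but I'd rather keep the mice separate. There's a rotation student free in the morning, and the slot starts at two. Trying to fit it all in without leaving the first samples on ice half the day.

Deplete with CD45 and EpCAM beads together and keep the mice separate. Unenriched, 120 million cells would take nearly seven hours. You have about 18 minutes per tumour, or 5.4 million events, which is marginal for 30,000 of each once debris, dead cells and aborts are counted.

Each tumour should contain 150,000 to 300,000 of each target, so you can afford to lose half. Removing 80 to 90% of cells leaves 1.5 to 3 million, or roughly 5 to 10 minutes of sorting plus debris.

I'd run two overlapping batches of four:

- At 9:30, have the student prepare enzymes, antibody mix, collection tubes and coated plates.
- At 10:30, harvest batch A and start a 40 minute digest by 11:00. Harvest B at 11:30 and start its digest by noon, while the student filters A and lyses red cells.
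- At 12:15, deplete A while the student finishes B. Typically that means 10 µl of each bead per 10 million cells for 15 minutes at 4°C, but check your datasheets. LS columns are faster, and the sorter will clean up carryover.
- At 1:00, stain A and deplete B, then stain B by 1:45. Include CD45, EpCAM, CD31, your fibroblast marker and a viability dye.
- At 2:00, set gates, then sort both populations simultaneously from 2:15. Allowing 15 minutes per tumour leaves 45 for clogs, top-ups and cleaning.

If you can, test one spare digest before Thursday, counting absolute target numbers before and after the column. Otherwise, hold back a third of each digest undepleted and keep the bound fractions as insurance. Pool pairs only if individual yields fall short.

Filter just before loading, aim for 40,000 to 50,000 of each because sorter counts overstate recovery, and collect into medium with 20% serum. Plate into 48-well or 96-well plates, since endothelial cells do poorly when sparse.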